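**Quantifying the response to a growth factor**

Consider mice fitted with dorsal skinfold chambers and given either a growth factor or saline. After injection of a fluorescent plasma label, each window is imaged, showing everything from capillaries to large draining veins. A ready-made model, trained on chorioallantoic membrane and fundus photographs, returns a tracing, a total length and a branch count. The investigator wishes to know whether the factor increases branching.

Inspect the tracing of the widest vessels before accepting any branch count. The model may fill a single broad lumen with short connected segments and assign several markers to one fork. Because this contributes little length, counts can approach ten times the manual value while length agrees and the whole image looks well traced. Dilation alone may therefore resemble sprouting.

First define which vessels qualify. Have one observer mark junctions, without the overlay, in the widest-vessel regions of both groups and in a fine-vessel region. Under magnification, require one centerline per vessel and one marker per true fork. List internal false junctions, duplicates, artifacts and misses separately.

For automated value A and manual value M in each region, calculate A/M and plot M − A against (M + A)/2, treating branches and length separately. If this Bland-Altman plot slopes downward, no fixed subtraction will help.

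Where false junctions are common or depend on treatment, use manual counts, a retrained model or validated length. The tenfold figure rests on sparse evidence and may partly reflect observers omitting capillaries, so measure the discrepancy locally.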